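On a DNA microarray, a faint artifact stretching over fifty probes can outscore a real deletion covering three, because the score rewards length as well as strength. Raising the pass mark therefore throws away small, genuine variants. Whenever a rule demands something that certain true cases lack, enforcing it harder won't recover them.

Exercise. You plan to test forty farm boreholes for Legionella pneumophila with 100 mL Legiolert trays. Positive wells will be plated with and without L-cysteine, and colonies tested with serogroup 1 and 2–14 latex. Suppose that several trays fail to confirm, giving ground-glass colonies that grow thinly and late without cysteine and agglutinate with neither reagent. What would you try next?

Solution. Both tests eliminate candidates on a single trait, before anything else examines them. Such rules lose the unusual members of a class. Cysteine dependence and agglutination correspond to the array's pass mark, and an atypical strain to the short deletion, so contaminated boreholes could be declared clear. Unlike a score, though, a yes-or-no test can't simply be lowered. You need different evidence.

Some environmental L. pneumophila, for unknown reasons, grow slowly and sparsely without cysteine and also miss both latex reagents. Restreaking won't decide the matter, since that growth persists on fresh agar.

Record "presumptive L. pneumophila, identification pending". Spin 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL in a 10 µL qPCR for the mip gene. Alternatively, run MALDI-MS in duplicate, requiring one score above 2.00. Identification by either method confirms the tray.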